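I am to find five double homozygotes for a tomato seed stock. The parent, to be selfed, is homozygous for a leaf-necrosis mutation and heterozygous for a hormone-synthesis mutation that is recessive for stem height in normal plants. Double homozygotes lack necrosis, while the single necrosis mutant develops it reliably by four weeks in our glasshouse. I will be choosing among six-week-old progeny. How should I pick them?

Late-developing spots are the obvious worry, but six weeks is comfortably past their onset.

What bothers me more is the temptation to read genotype from appearance, using a dominance relationship established for another trait in another background. One working copy can be enough for growth yet too little for a response that needs its signal to clear a threshold.

If necrosis works that way, heterozygotes will look as healthy as double homozygotes and outnumber them two to one. Five plants picked by eye would probably include several whose offspring develop necrosis.

I can't assume this happens in tomato, but it does in Arabidopsis atips1. There the normally recessive sid2 suppresses lesions in one copy, probably by lowering salicylic acid just enough, and a selfed heterozygote gives three clean plants for each lesioned one.

So I'll establish dominance for necrosis itself. I'll raise about 44 progeny beside single-mutant controls, genotype both healthy and necrotic plants at the hormone locus, and see where the heterozygotes fall. Only five plants confirmed as homozygous by PCR will go into the stock.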